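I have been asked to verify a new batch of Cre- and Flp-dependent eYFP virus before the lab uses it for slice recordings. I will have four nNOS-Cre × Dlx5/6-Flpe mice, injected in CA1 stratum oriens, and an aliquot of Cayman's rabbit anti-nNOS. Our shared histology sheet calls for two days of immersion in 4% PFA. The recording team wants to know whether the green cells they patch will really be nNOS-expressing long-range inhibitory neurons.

I need a stain whose negatives mean something, and the shared sheet won't give me one. That much fixation leaves roughly two thirds of these somata without visible nNOS, largely through failed detection. I could end up discarding a perfectly good batch.

My main change will be to drop the brains into 1% PFA late in the afternoon and remove them the next morning, well short of 24 hours. That should bring the positive share to about three quarters. I won't settle for merely shortening the 4% step, since it's unproven whether that avoids the loss.

I'll stain 50 µm sections with the antibody (160870) at 1:1000. For each blank soma, I'll follow the dendrites through a confocal stack, because some cells are positive only there. Cells blank throughout will be recorded as unconfirmed.

I also want no-primary sections, plus knockout tissue if I can borrow some, as the specificity of the recovered signal isn't settled. Injected mice missing one recombinase will cover leak. I'll make up the 1% solution and book the dissections for 4 p.m.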